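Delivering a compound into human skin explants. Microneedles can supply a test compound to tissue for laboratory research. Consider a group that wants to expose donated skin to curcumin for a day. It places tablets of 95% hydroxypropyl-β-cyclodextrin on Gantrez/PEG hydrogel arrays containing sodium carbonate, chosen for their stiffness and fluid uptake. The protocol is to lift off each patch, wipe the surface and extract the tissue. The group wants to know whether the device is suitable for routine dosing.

A quick extraction could count drug trapped in broken needle tips as drug delivered, and so approve a device that fragments. Gantrez/PEG that is sound when dry can lose tips after a day's contact with a cyclodextrin-rich reservoir. Support for this is sparse and comes from porcine tissue, so it needs checking in the explants themselves.

The gel and reservoir must be qualified together. Apply the complete device for the whole dosing period, alongside citric-acid-crosslinked PVA/PVP arrays, which are the better starting material for such tablets. For each gel, include a control tablet in which glucose takes the place of cyclodextrin.

Postpone wiping until the tissue and array have been viewed under magnification, and compare any embedded material with the positions of shortened needles. For every explant, divide the number of lost tips by the initial needle count and multiply by 100.

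Damage seen with cyclodextrin alone suggests an incompatible hydrogel, which should be replaced. Damage shared by the controls implicates curing, swelling or handling. Compare tissue drug levels only after a pairing withdraws intact.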